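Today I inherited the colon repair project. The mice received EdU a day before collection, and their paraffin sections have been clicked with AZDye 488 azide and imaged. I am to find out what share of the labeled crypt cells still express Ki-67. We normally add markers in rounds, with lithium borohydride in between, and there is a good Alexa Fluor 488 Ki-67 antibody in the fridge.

The obvious move is to bleach and restain in green. But although borohydride clears Alexa Fluor 488 on antibodies, clicked AZDye 488 stays bright through repeated treatments. Nearly every EdU nucleus could look Ki-67-positive, whatever it contains. I will leave green to EdU and detect Ki-67 in far-red. To use our green antibody, I would need unclicked sections: stain, image, bleach, confirm darkness, then click, which still works after borohydride. The evidence for persistence is qualitative, so I will photograph a bleached, clicked slide before restaining to see what remains.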